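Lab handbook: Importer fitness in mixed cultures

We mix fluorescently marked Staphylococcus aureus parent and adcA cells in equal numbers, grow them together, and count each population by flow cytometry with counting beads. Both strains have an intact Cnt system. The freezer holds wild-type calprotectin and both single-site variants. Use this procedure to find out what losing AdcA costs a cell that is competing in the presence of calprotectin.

1. Run the main competition with wild-type protein. The zinc-only variant leaves manganese and iron free, which appears to hamper zinc delivery by the Cnt metallophore. The mutant relies on Cnt, so it can lose a competition that it would have drawn against native protein.
2. Keep the medium's metals constant and avoid surplus manganese, which could introduce the same bias.
3. Cover doses from harmless to strongly inhibitory for the parent, because one dose can miss a defect.
4. For each strain, divide cells per milliliter with protein by cells per milliliter without it to get R. This corrects for baseline growth differences. The cost is 1 − R(mutant)/R(parent).
5. Follow up a tie with cnt and double mutants. A double mutant that fares worse than both singles reveals overlapping functions.
6. Run any variants at equal concentration to match their nominal zinc capacity, and report each separately, because each creates its own metal environment.

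The interference is inferred from limited evidence. Check it by titrating manganese and iron individually at fixed zinc and protein, watching for a rising cost.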